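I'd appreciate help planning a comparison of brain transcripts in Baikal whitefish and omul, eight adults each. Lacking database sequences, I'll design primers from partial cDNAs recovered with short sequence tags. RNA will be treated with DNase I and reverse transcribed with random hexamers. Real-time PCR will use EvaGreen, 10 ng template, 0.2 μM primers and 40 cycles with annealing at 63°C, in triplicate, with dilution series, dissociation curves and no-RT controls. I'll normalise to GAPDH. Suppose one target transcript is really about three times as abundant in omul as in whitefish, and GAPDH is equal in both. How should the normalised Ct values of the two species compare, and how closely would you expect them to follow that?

Your Ct difference depends on whether any step treats the two species unequally, so I would follow the sample through. DNase I removes genomic DNA, but it can also attack new cDNA if left active, and heating it with magnesium can fragment RNA. Ordinary inactivation with EDTA or a cleanup deals with that. Random hexamers also copy ribosomal RNA, and reverse transcription carryover or excess EvaGreen can inhibit PCR, but these effects should be shared by both species. Your dilution series would expose appreciable inhibition, and tube adsorption should be negligible at 10 ng.

The primers deserve more thought, because EvaGreen reports any double-stranded product and coregonids retain many duplicated genes. If an unchanged paralogue amplified as strongly as the whitefish target, your threefold difference would appear as twofold. That requires both substantial brain expression and a good match to both primers at 63°C. Dissociation curves should reveal most unrelated products and primer dimers, although a very close paralogue could share the peak. Nothing here points to one, and sequencing the product from each species is a cheap check. A 10% background would only reduce the ratio to about 2.8.

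A species-specific mismatch near a primer's 3′ end could also delay amplification without spoiling the dilution slope. However, Baikal whitefish and omul are very closely related, so a difference at those few bases is unlikely for any given target.

I would expect the normalised Ct, target minus GAPDH, to be about 1.6 cycles lower in omul, or about 1.7 at 90% efficiency. Your measurements should follow that reasonably closely. Assuming a between-fish standard deviation of roughly half a cycle, eight fish each would put the observed difference within about half a cycle of expectation, corresponding to roughly twofold to fourfold. Individual fish may overlap, but your plan is sound as it stands.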